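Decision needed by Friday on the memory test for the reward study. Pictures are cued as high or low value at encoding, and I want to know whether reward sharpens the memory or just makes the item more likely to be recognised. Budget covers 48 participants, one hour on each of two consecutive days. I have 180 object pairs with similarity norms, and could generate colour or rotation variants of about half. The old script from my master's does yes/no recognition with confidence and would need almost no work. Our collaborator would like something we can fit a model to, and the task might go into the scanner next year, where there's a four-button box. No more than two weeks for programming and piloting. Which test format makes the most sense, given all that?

Keep your script, add similar lures, and change the responses to "old", "similar" and "new". With yes/no, even with confidence, rejecting a lure can mean noticing the change or forgetting the original, and reward could affect either. Three responses fit the button box and your deadline, and give your collaborator counts for a hierarchical multinomial model.

Study one member of 120 pairs on day one, half at each value, for about 3 seconds each. On day two, test 30 repeats and 30 lures per value, plus 60 foils from the unused pairs. Rotate the assignments across participants, match them on the similarity norms, and tell people that "old" means exactly the same picture and "similar" a changed version.

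Score recognition as P(old | repeat) minus P(old | foil), and detail as P(similar | lure) minus P(similar | foil). If reward only makes items more recognisable, "old" and "similar" responses to lures should both rise, whereas sharpening should shift the balance towards "similar". Preregister that comparison, and penalise false alarms so that saying "old" to everything doesn't pay.

Continuous colour or rotation report with a mixture model is better if a precision parameter is essential, but your 90 or so objects give only 45 trials per value, which is thin after overnight forgetting, and it is awkward on four buttons.

Spend most of the fortnight piloting about six people at the full 24 hour delay. If lure discrimination is near chance, show each picture twice at study. If "similar" just means "unsure" by then, drawing repeats as often as lures, fall back on four confidence ratings and a signal detection model.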